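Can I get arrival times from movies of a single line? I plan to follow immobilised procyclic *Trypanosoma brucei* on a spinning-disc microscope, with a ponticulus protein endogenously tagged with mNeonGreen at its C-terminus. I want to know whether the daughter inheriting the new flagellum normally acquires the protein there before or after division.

Film an N-terminal mNeonGreen line alongside it, with the native 3′ untranslated region preserved. Two ponticulus proteins favour the old flagellum when tagged that way, and C-terminal tagging disrupts the bias, so even a perfect movie can give the wrong native arrival time. Stay with mNeonGreen in both, since slow maturation can mimic late arrival.

Compare new-to-old ratios of background-subtracted signal per micrometre at matching flagellum lengths. The N-terminal tag might have effects of its own, so if the movies conflict, decide by antibody staining of untagged cells.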